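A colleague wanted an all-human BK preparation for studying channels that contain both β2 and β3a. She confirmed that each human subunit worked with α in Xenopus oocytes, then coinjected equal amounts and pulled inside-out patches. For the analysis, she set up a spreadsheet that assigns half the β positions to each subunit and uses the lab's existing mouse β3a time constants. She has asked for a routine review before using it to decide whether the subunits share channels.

The assumption that equal cRNA means equal incorporation needs attention first. Human β2 outcompetes mouse β3a in oocytes by roughly fourfold or more, so an equimolar mix looks like β2 alone. That happens even though mouse β3a works at low doses and inactivates two to three times faster. Her separate expression checks therefore cannot justify a half share. The bias is unexplained, and its size for human β3a must be measured.

1. She should prepare both cRNAs in parallel and use those stocks in a single oocyte batch.
2. With β2:α near 1:1, she should try 4-, 8-, 12- and 24-fold excesses of β3a, alongside each β alone. If the slow tails do not span intermediate sizes, she should shift the range.
3. She should apply timed pulses of 0.05 mg/ml trypsin in zero calcium, stepping to +160 and then −160 mV in 10 µM calcium between pulses. Steady current divided by its completely digested value gives f(t).
4. She should fit her own controls with f = [1 − exp(−t/τ)]^n, looking for n near four. Human β3a inactivates more slowly and less completely, so the mouse constants must go, and its residual current needs accounting for. The test works only if the two digestion rates are distinct.
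5. She should replace the half share with p = sQ2/(sQ2 + Q3), where Q2 and Q3 are injected amounts and s is β2's advantage.
6. Using a = exp(−t/τ2) and b = exp(−t/τ3), she should fit random mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Each fit covers all ratios with only s free, and the residuals should show that one s suits every mix.
7. She should plot slow tail amplitude against f, expecting curvature for mixing and a nearly straight decline for segregation. Single channels from an intermediate mix, recorded for at least 40 sweeps, indicate coassembly if their immediate tail openings occur at frequencies between those of her pure controls.

Even agreement among these checks would leave independent assembly unproven.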